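# RPA clumps in meiotic yeast spreads can form without resection

When comparing resection between yeast strains, it is natural to stain meiotic spreads for the RPA subunit Rfa2 and read the whole nuclear signal as resected DNA. But in *Saccharomyces cerevisiae* SK1, Rfa2 also forms large clumps, which are frequent even in rad50S cells that make breaks and cannot resect them. Not all Rfa2 staining marks resected Spo11 breaks.

In dmc1Δ rad51Δ spreads 4 h into meiosis, clumps appear in addition to the usual foci and short tracks. They occupy DAPI-poor regions and are separate from Zip1 polycomplexes. Lowering the dosage of the axis protein Red1 makes them more frequent in this background. What they are, and how low Red1 promotes them, is unknown. How much they contribute to total intensity isn't established.

Resection itself also changes. In the dmc1Δ rad51Δ background, the red1ycs4S mutant, with about a quarter of normal Red1, makes somewhat fewer breaks but resects further at the CCT6 hotspot.

Scoring clumps separately from foci and tracks works for comparing clump frequency between strains. Co-stain for Zip1 and report the fraction of Zip1-positive nuclei with clumps, counting at least 100 per strain. Include a matched rad50S control to show what staining arises without resection.

For resection itself, a Southern blot of a hotspot such as CCT6 works in repair-blocked dmc1Δ rad51Δ cells. Resection smears the break band, and long tracts make restriction sites uncuttable, producing bands above the parental band. Express those bands as a fraction of lane signal and subtract the 0 h value. Measure break levels separately, since the amount of resected DNA depends on both break number and tract length.

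Before using Rfa2 intensity, blind-score about 100 stage-matched nuclei per strain for DAPI-poor clumps. If clumps are common, the first thing to try is masking them and reporting intensity both with and without them. Masking isn't established as a resection assay, and it would discard real signal if clumps in resecting strains hold some resected DNA.

Expect clumps in SK1 dmc1Δ rad51Δ and rad50S spreads. Don't assume that they are absent from repair-proficient cells, other repair or axis mutants, other time points, other strains or other species. Where your images show few or none, ordinary Rfa2 scoring needs no clump correction.

Where clumps are common, do not conclude from whole-nucleus Rfa2 intensity that one strain resects more than another. Base that conclusion on a physical measurement of the DNA.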